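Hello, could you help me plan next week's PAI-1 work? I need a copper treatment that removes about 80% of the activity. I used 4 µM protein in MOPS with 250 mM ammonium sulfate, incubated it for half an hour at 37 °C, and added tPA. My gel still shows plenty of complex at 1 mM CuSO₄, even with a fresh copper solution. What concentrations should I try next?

Gels like yours arise when the salt that keeps PAI-1 active also protects it against copper. With 250 mM ammonium sulfate, even half inactivation requires over 1 mM, whereas about 150 µM should do it with 100 mM.

Store a 10 µM stock cold in your current buffer. At the last moment, mix two volumes with three volumes of pH-corrected, copper-containing MOPS lacking ammonium sulfate. Retest 5–1000 µM copper, dividing by an equally incubated copper-free sample. Interpolate at 20% remaining, expecting a dose above 150 µM, and confirm it yourself.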